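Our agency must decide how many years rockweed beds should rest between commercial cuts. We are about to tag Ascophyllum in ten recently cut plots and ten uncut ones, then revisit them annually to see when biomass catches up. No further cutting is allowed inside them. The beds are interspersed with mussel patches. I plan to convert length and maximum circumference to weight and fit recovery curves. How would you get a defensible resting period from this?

Move your girth measurement to 2–3 cm above the holdfast before the first survey. Mussels settling in the canopy would inflate maximum circumference, which could make cut beds appear recovered too early. Heavier fouling in the controls would have the opposite effect. Separating shoots bound by byssus threads is no remedy, because it breaks off the regrowth.

For plants above 10 cm, record basal girth (c) around all shoots and length (L), with consistent tape position and tension. Use a separate length-only equation for those of 2–10 cm, and count the rest.

Next, measure about 200 outside plants the same way, then harvest, clean and weigh them. Fit ln(weight) = a + b ln(L × c), checking whether cut and uncut plants need different equations. Back-transform with a bias correction and calculate biomass per square metre.

Fit recovery curves to plot totals, carrying calibration uncertainty into the resting period. Basal girth predicts less precisely, but stays usable in fouled years. Support for this choice is observational, so log fouling and check estimates against harvested quadrats nearby.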